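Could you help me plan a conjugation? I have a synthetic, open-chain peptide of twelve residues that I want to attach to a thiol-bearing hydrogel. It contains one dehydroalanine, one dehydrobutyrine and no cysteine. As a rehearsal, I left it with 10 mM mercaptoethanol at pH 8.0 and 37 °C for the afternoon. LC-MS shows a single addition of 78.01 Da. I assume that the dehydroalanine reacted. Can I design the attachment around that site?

In an unconstrained peptide, dehydroalanine accepts thiols far faster than dehydrobutyrine, so a single adduct under gentle conditions normally belongs to dehydroalanine. The assignment becomes unsafe when dehydrobutyrine sits within a labionin ring beside the central residue, where it can become much more reactive. Your chain has no ring to cause that activation.

Go ahead with your assignment. Run MS/MS and check that fragments containing only the dehydroalanine site carry the extra 78.01 Da. Then couple to the gel at the same pH and temperature, following the loss of soluble peptide.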